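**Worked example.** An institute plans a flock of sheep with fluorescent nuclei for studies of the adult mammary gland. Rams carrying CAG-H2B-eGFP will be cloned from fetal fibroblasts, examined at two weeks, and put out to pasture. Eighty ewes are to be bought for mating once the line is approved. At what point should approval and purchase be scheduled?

A large commitment here rests on an early examination of animals that will make a tagged functional protein abundantly throughout life. A short observation cannot exclude slow toxicity. The protein in this case is a histone fusion, and approval at two weeks could leave the institute with eighty ewes and no usable sire.

There is a concrete reason for doubt. Pigs with this reporter can pass cell and newborn checks, then suffer severe neurodegeneration at three to five months, probably from overexpression. In sheep this is only a suspicion, and any onset might come at a different age.

Defer the purchase, therefore, until the rams are adults and a small first mating has been assessed. Score gait against unmodified sheep in both generations, well beyond five months, and examine brain, spinal cord and muscle from any affected animal.

As cloning has not begun, also consider the design that works in pigs: a heterozygous, promoterless IRES-H2B-eGFP insertion in the ACTB 3′ untranslated region. There it gives healthy breeders with ample signal at about half the brightness. In sheep it would need confirmation of mammary labelling and the same extended observation before the ewes are bought.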